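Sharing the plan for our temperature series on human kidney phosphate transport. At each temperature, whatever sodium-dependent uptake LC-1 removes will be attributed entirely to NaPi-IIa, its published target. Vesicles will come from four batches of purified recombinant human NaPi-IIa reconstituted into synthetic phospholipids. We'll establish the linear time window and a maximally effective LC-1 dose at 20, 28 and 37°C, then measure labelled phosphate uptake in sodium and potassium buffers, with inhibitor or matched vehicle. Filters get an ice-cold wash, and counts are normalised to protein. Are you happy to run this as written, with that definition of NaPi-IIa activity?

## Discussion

Defining a transporter by its inhibitor fails if something else contributes inhibitor-sensitive uptake. In kidney brush border membranes I would worry about NaPi-IIc and PiT-2, and about whether LC-1 stays selective at a maximal dose. Here, though, the vesicles contain purified recombinant NaPi-IIa in synthetic lipid, so there is no credible second sodium-dependent phosphate carrier for it to inhibit.

Could binding or leakage masquerade as transport? Passive entry and label stuck to filters should be similar in sodium and potassium, and so largely subtract out. LC-1 might disturb the bilayer at high concentration, but a substantial change in phosphate permeability should show in the potassium arm. Even if it dissipated some of the sodium gradient, the uptake lost would still have been carried by NaPi-IIa.

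Could real activity go uncounted? Inhibitor potency may shift with temperature, and the gradient will run down faster in warmer vesicles, but both the dose and the linear window are being established at each temperature. Incomplete block, perhaps from protein inserted in the opposite orientation, would appear as residual sodium-dependent uptake in the conditions already planned. Loss of trapped phosphate during a brief cold wash should be small, since phosphate crosses bilayers poorly and the carrier slows in the cold. The active fraction of protein may vary among preparations, but that scales each batch without changing its temperature dependence.

Yes, I am happy to run this as written. In this purified system, I have high confidence that the sodium-dependent uptake removed by LC-1 can be attributed to NaPi-IIa.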